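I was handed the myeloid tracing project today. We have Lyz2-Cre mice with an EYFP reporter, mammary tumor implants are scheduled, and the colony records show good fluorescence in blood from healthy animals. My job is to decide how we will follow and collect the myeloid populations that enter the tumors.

Those records describe blood, though, and labeling inside tumors can be far poorer. I cannot rely on homozygous Cre to fix that. I'll budget for a fifth of tumor neutrophils and half of the monocytes, macrophages and CD11b+ dendritic cells being yellow.

Not every lab sees this, so I need an endpoint pilot, gating by surface markers and then scoring EYFP against a Cre-negative tumor bearer. I'll take blood and lung too, expecting better-labeled lung neutrophils and almost universally positive alveolar macrophages. Whenever I need an entire population, I'll sort on antibodies alone.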